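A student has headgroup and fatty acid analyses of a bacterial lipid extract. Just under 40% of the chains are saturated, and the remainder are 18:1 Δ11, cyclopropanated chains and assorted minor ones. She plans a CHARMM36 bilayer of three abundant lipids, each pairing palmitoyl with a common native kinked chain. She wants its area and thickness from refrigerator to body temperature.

**What does one palmitoyl per lipid imply?** It forces 50% saturation, which risks gelling in the cold. She should match the measured fraction, giving one lipid two kinked chains.

**Is that enough?** Probably not, because losing minor chains also tightens packing. She should replace 18:1 Δ11 with non-native 18:1 Δ9, whose more central kink restores disorder.

**How can she tell whether it worked?** Results differ between labs, so she should compare area, thickness and tail order with a full-composition simulation across her temperatures, especially the coldest. Agreement validates structure only.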